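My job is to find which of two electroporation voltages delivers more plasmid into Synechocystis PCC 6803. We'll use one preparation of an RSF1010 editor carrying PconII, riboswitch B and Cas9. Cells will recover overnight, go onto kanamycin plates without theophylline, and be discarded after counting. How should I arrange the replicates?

This construct keeps a toxic enzyme scarce, and such economy can leave too little activity when it's finally wanted. With Cas9 facing about twenty chromosomes, that is probably why PconII designs reportedly edit poorly. For editing I'd want strong Ptrc with its 5′ UTR and constant region ahead of tight riboswitch B, plus PnrsB driving LVA-tagged MazF for curing.

But the shortfall appears on induction, and these cells never meet theophylline. The plasmid may well be a poor editor without changing which voltage gives more colonies.

I'll use it as it stands. On three separate days I'll split a fresh culture between the voltages, matching DNA amount and recovery time, then compare colonies per microgram within each pair.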